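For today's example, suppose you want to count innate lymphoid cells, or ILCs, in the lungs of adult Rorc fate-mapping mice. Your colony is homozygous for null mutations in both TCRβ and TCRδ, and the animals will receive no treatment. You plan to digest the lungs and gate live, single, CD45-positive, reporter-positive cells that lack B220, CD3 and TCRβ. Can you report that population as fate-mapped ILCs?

Begin by asking which other cells could carry the label. In a mouse with a normal immune system, the answer is T cells, which express Rorc as they develop and stay labelled for life. They so outnumber ILCs that a few slipping past CD3 and TCRβ can take over the gate. In the lung, they can be about three quarters of it. Those intruders express CD5, which is why you would normally add that antibody and keep only the negative cells.

Now look at the genotype. Without TCRβ, these animals cannot make mature αβ T cells, and without TCRδ they cannot make γδ T cells. They do have immature cells arrested in the thymus, but you are sampling lung. However a T cell might evade your antibodies in another mouse, there is no mature T cell in this tissue to do it.

You therefore need neither an extra channel nor a correction factor for this colony. Run the gate you planned, and report the population as fate-mapped ILCs.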